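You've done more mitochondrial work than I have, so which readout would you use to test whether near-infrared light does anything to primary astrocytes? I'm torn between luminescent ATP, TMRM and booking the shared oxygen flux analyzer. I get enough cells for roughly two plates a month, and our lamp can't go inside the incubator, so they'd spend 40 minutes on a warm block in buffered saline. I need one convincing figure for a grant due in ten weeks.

I'd book the flux analyzer. Respiration is the most direct test, whereas astrocyte glycolysis can hold ATP steady and small TMRM shifts are hard to interpret.

Use one plate to optimize density (try 10,000 to 30,000 cells per 96-format well) and FCCP (0.5 to 2 µM), then three for independent preparations. Run a standard mitochondrial stress test, normalize to nuclear counts, and plot paired basal and maximal respiration for each preparation.

Make sure the saline contains calcium, magnesium, 5.5 mM glucose and 1 mM pyruvate, or illuminate in HEPES-buffered assay medium to avoid another wash. Keep shielded shams on the same block and check well temperatures, since heating can mimic an effect. Calibrate the cartridge beforehand so you can read promptly.

If you can't get four slots, use 20 nM TMRM with an FCCP control.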